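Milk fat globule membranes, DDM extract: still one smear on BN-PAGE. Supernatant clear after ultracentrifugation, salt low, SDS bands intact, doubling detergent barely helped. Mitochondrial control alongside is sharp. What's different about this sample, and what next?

These preparations carry much more lipid than mitochondria. Solubilised lipid survives ultracentrifugation, and extra detergent doesn't remove it. It may be causing the smear, so test a wash first. Before adding dye, dilute about tenfold in cold sample buffer with 0.5% DDM and reconcentrate on a 100 kDa ultrafilter, which retains complexes without greatly concentrating DDM. Compare with untreated extract at equal protein, and check the filtrate for losses.

Next, suspect mucins (MUC1 and MUC15) and other glycoproteins, whose variable, sialylated glycans spread both size and charge. Treat the native extract with neuraminidase for an hour or two at 37 °C with protease inhibitors, with and without PNGase F, alongside a mock incubation. Blot for butyrophilin and xanthine oxidoreductase, since discrete bands may hide under the smear. Sharpening implicates glycans, though mucins will stay broad because their O-glycans remain.

If nothing changes, suspect variable butyrophilin and xanthine oxidoreductase assemblies. Try 10 mM DTT and membranes from fresh, unheated milk. Failing that, use a second SDS dimension or a sucrose gradient to see what travels together.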